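If a dye-labelled peptide won't dissolve for a binding assay, you might hastily write off the peptide itself. Yet without the dye it may dissolve perfectly well. Nobody knows why, and keeping the dye away from the binding motif is no guarantee against it.

You could similarly write off a light-driven ion pump that gives no current in frog egg cells. A tag joined directly to its tail can silence a working pump, possibly by obstructing it or hindering delivery to the surface. The mechanisms may differ, but each time we blame a molecule for something that depends on its label.

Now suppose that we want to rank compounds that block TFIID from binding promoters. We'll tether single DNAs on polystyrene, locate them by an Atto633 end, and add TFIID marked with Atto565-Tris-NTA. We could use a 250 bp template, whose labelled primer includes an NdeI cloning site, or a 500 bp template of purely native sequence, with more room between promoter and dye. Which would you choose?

Notice that either template offers the protein DNA plus something extra, and that an extra group can make contacts as well as break them. Our DNA corresponds to the peptide or pump, and Atto633 to their labels. They lost signal, whereas we risk gaining it, because Atto633 can stick to Atto565-Tris-NTA. That is a qualitative observation about this pair, which no analogy could have given us. Such events would land right on the DNA and might persist when promoter binding is blocked, so a good inhibitor would look mediocre.

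Choose the shorter template, because it lets you remove the dye once you have the map. Extra distance leaves it accessible, and bleaching leaves a remnant that may be sticky too. Make sure that the NdeI site is unique and about six bases from the labelled end. Map gently, digest in the dark until spot loss levels off, and wash. Ignore any surviving spots, and only then add TFIID and your compounds.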